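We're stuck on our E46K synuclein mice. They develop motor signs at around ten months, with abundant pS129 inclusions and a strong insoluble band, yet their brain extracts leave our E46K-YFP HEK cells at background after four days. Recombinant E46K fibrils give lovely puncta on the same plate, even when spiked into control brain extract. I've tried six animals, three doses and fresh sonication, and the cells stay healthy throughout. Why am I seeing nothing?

My best bet is that your mice make a strain that this reporter copies too slowly, so I'd try full-length synuclein-YFP carrying both E46K and A53T. Brain-derived fibrils can behave differently from recombinant ones, and a matching sequence doesn't guarantee detection. HEK cells divide about daily, so aggregates that build up over months in neurons may be diluted out. E46K should let the reporter adopt the seed's fold, while A53T speeds aggregation. That mechanism is unproven, and the double mutant suits seeds from mice inoculated with E46K fibrils, so it may not detect a spontaneous strain. Your spike shows that the cells work and control extract isn't strongly inhibitory, but only tests the recombinant fold.

The other serious possibility is that too few seeds reach the cells. A usual fibril dose can contain far more aggregate than a well's worth of extract, and a clearing spin can discard much of what you have. Blot the material you actually add for insoluble synuclein alongside fibril standards, then dilute the fibrils to match. If their signal vanishes too, sensitivity could explain everything. Spike that dilution series into diseased extract as well, to catch inhibition that a high dose would hide.

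For the next run, take the most affected regions, usually brainstem and spinal cord, and prepare a sarkosyl-insoluble pellet using 1% sarkosyl and 100,000 g for an hour. Wash it well, resuspend it in a small volume of PBS and sonicate. Deliver a threefold series with Lipofectamine to your line and the double mutant. Wild-type and A53T reporters are useful comparisons, but may miss these seeds too. Compare each line with its own background from identically processed control brain, since baselines differ. Transient transfection will do for a first look. Read at four and seven days, splitting if needed, and stain for pS129 after fixing with 1% Triton present, since soluble YFP can hide faint inclusions.

If enrichment rescues your line, the problem was dose. If only another reporter responds, I'd simply switch, using several animals per group because the signal can vary widely. If all stay blank, try the pellet on primary neurons, ideally from your E46K mice, for two to three weeks, which removes both cell division and the YFP tag as obstacles. RT-QuIC offers a quicker check for seeds, while inoculating young mice of the same line is the slow but most relevant fallback.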